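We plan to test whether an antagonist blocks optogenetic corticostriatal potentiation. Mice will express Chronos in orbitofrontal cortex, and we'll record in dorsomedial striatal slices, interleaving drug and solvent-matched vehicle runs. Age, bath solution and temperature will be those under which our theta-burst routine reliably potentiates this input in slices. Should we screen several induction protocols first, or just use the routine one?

People will ask about solvent effects, but your matched vehicle runs cover those.

The more interesting issue is reliance on an inherited recipe, whose effect can vanish when it is used outside the conditions that established it. Slice protocols have a mixed record across labs in awake animals, and you should check yours afresh if you ever go there. In awake mice, this very pathway can be unmoved by theta-burst or 5 Hz, yet strongly depressed by minutes at 60 Hz. An antagonist would then have no potentiation to block.

That failure requires a change of preparation, and you aren't making one. Your protocol will be used on the same input, in the same kind of slice, under the conditions where you know it works.

Take the second option. Run your usual theta-burst, normalise each recording to its baseline, and compare drug with vehicle, averaging slices within each mouse for each condition.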